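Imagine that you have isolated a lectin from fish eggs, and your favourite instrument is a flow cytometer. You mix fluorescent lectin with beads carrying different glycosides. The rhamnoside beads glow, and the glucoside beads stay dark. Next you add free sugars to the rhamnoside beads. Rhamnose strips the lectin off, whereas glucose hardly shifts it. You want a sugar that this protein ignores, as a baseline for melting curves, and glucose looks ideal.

But picture a second pocket, which swallows glucose with its anomeric hydroxyl pointing inward. Bead-bound glucose cannot enter, because it is tied on by that very position. Free glucose enters easily, yet the lectin keeps holding the rhamnoside bead. You get two negatives even if glucose binds as well as rhamnose. We don't know how many lectins behave like this, so you must watch the free sugar bind directly.

First, take rhamnose, glucose and a few other candidates to an isothermal titration calorimeter.

Second, load roughly 50 micromolar protein and make twenty injections, two microlitres each, of 20 to 50 millimolar sugar in identical buffer. Subtract the heat of injecting sugar into buffer alone. Adjust until the final concentration is several times the dissociation constant, Kd.

Third, multiply the protein concentration by the number of sites and divide by Kd. If the answer is under about one, your fit cannot count sites reliably. Fix that number at several sensible values and see whether Kd holds steady.

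Fourth, express each sugar's half-inhibitory concentration and Kd as multiples of rhamnose's. Similar multiples, within a few fold, fit a common site. A far greater inhibition multiple points elsewhere.

Fifth, test that suspicion with a crystal structure, or titrate again with rhamnose saturating both cell and syringe. An independent pocket should still fill.

Sixth, choose your baseline for low occupancy. Divide your highest sugar concentration by that concentration plus Kd. At nine times Kd, the pocket is ninety percent full! And repeat any flat titration at a different temperature, because binding can be thermally quiet.

If you have no calorimeter, compare melting curves across concentrations of several unlike sugars against plain buffer first, since subtracting a binder should shrink your apparent stabilisation. Report dark beads and weak competition, leaving free-glucose affinity open. If your claim concerns only those beads or the rhamnoside sites, you already have enough. And even if glucose binds, you haven't shown that it matters to the fish.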